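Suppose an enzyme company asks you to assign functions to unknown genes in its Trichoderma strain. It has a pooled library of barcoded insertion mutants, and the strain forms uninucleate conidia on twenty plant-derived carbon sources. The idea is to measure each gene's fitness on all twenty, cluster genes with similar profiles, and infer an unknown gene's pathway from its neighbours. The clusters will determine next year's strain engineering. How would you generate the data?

Most people would shake twenty sets of flasks and harvest the mycelium, yet such scores may correlate at only about 0.1 between replicates. Your software will still draw clusters, and many will be accidents. The suspected cause is that hyphae never break up and remix, so early luck persists in the biomass.

Instead, begin and end with spores. Save part of a fresh conidial suspension, and spread the rest on agar with each carbon source, including matched glucose controls. Collect and mix each replicate's new conidia for sequencing. You can then hope for correlations nearer 0.6.

Compute log2(final proportion / starting proportion) per barcode and average by gene. Then compute the same score against glucose. Otherwise, poor sporulators will cluster together and masquerade as a metabolic pathway. Cluster the genes that, on some substrate, fall below −1.5 and more than three standard errors below zero in both comparisons.

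These expectations rest on little evidence, so check replicate agreement and known pathway mutants on two substrates first. Confirm individual mutants before anyone starts engineering.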